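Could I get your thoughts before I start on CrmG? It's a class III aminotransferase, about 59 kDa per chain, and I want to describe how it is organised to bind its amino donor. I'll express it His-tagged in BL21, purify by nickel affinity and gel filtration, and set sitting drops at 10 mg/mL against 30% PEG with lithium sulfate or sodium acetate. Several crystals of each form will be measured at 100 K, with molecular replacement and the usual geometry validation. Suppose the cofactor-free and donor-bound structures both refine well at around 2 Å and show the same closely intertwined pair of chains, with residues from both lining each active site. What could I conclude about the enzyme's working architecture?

My first question is whether the pair could be a product of crystallisation, since concentrated protein in 30% PEG will make contacts that it never makes in a cell. But packing contacts tend to be small and to vary between crystal forms. To mislead me here, packing would have to intertwine two chains and build both active sites from them, with and without ligand. That is very unlikely, especially as class III aminotransferases normally work this way: one chain supplies the catalytic lysine, while its partner helps bind the PLP phosphate and shapes the substrate pocket.

Next I wonder whether the pair belongs to something larger, because some relatives form tetramers from two dimers. That would need a substantial second interface, which should be visible among the symmetry mates. The planned gel filtration, if calibrated, should also distinguish roughly 118 kDa from 236 kDa. Even a tetramer would leave the pair as the unit that builds the active sites.

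So I would conclude that CrmG's functional unit is a homodimer with two shared active sites, each using residues from both chains to form the pocket for cofactor and amino donor. Finding the same arrangement in the cofactor-free structure indicates that, under these conditions, it assembles without either ligand and accommodates the donor without a major rearrangement of subunits. At around 2 Å, with clear ligand density, I would be comfortable naming the donor's contacts from each chain and describing any local side-chain or loop movements. I would go ahead as planned.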